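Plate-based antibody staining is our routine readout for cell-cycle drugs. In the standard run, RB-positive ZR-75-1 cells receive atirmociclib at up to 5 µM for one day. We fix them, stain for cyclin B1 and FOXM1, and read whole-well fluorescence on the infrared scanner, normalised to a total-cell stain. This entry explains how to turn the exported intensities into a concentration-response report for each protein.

A default sigmoid fit can overstate suppression in the top wells and dismiss a real upturn as noise. At a few micromolar, cells may collect in G2/M, where both proteins are abundant, so fluorescence can recover partly without renewed division.

1. List every CDK's Ki, because selectivity is finite. Atirmociclib's values are near 1 nM for CDK4, 25 nM for CDK6/9, 190 nM for CDK2 and 330 nM for CDK1.
2. Estimate IC50 = Ki × (1 + [ATP]/Km), because ATP competes with the drug. Serum binding makes this approximate.
3. Plot replicate twofold dilutions without a monotonic constraint, since top wells may lie between the trough and vehicle.
4. Measure DNA content, phospho-RB and growth in parallel, because whole-well signals hide cell-cycle position. Rising G2/M with blocked growth suggests additional targets, while regrowth suggests escape or drug loss.
5. Run RB-deficient cells and a more selective inhibitor to flag doses acting beyond CDK4. Report CDK4 potency from lower doses.

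Check each protein separately, since some never rebound and the off-target explanation rests on correlation.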